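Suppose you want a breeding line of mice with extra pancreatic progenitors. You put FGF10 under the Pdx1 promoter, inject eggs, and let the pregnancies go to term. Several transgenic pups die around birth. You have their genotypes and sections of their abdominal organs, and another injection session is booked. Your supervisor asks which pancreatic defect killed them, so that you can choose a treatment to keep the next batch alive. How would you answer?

These pups are the end product of a process in which the cargo can change who makes it. Early lung, a foregut derivative like pancreas, expresses a little Pdx1 and normally shuts it off by about E14.5. Make those cells secrete FGF10, and they apparently persist as progenitors, multiply and keep secreting. Expect severe lung malformation in around half of founders. Your pups may have been unable to breathe, and no abdominal slide can tell you that.

So, before choosing a treatment, list the organs that share the pancreas's origin and respond to FGF10, judging by receptors and knockout phenotypes. Lung stands out, since it fails to form without FGF10.

Next, stain those organs for PDX1 at bud stages, around E12.5 for lung, with exposures long enough to catch faint signal. A blank late section is no reassurance.

Third, collect the new founders before birth, and keep lung, pancreas, stomach and duodenum from all of them. Look for oversized lobes with widely separated tips.

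Fourth, and please underline this, sample all five lobes under separate labels. One may be abnormal while its neighbors look fine.

Fifth, demonstrate local production by transgene-specific RT-PCR and by in situ hybridization at several levels. Protein travels, and its source may be a few small clusters.

Sixth, make nontransgenic littermates your negatives, because an ordinary-looking transgenic lobe could have been exposed earlier.

Finally, count affected founders. Repetition implicates the construct. Your chance of seeing at least one is 1 − (1 − p)^n, about 97% with five founders and a frequency of one half. Co-stain FGF10 and PDX1 to look for abnormal persistence, remembering that the mechanism is inferred and missing repressor elements could also matter.

If the lungs are malformed, you cannot assign the deaths to the pancreas, and a pancreatic treatment is unlikely to deliver your line.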